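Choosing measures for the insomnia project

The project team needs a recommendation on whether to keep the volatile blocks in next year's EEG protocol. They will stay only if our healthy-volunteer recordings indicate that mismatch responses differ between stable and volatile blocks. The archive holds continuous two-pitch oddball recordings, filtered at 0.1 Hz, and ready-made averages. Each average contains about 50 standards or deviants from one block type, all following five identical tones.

Fifty gently filtered trials per average are marginal for a between-block difference, however clear the mismatch looks.

1. Rebuild the averages requiring only two identical predecessors, using pitch changes as deviants and each run's third tone as standards. Roughly doubling the trials lowers the risk of dropping useful blocks.
2. Base the recommendation on this interaction estimate, checking it with run lengths matched across blocks, because repetition could contribute.
3. Show the five-tone estimate alongside it, with both confidence intervals, because evidence for two is narrow. Lost precision alone does not justify removing the blocks.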